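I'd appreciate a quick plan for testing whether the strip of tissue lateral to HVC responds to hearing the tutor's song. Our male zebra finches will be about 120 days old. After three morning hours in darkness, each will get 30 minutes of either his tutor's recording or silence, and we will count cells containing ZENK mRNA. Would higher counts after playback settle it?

Cells lateral to HVC make ZENK when a bird hops, and playback can prompt hopping even in a pitch-dark box. Higher counts could therefore come from movement alone.

Add infrared video to the tutor and silence sessions, and allow spare birds. Before counting cells, sort all the males by the same definition of stillness, keeping movers for their own analysis. Conclude that the strip responds to hearing if awake, still listeners have higher counts than still controls. If the rise is confined to movers, run a movement-only group next.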